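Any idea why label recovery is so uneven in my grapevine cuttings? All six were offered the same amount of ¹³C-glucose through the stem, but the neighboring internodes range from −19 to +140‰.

My best bet is that the cuttings took up different amounts, despite being offered the same. Stem feeding depends on transpiration and an open wound, so leaf area, trapped air, leaks and grapevine's readiness to plug vessels all matter. Unlabeled tissue is usually near −27‰, so your excess runs from about 8 to 167‰, roughly twentyfold. If you recorded leftover volumes, plot enrichment against uptake first.

Sampling comes next. Grapevine xylem is strongly sectored, so label tends to stay on the fed side and move toward active leaves. A sliver from the opposite side, or an internode below the feed, can miss most of it. Take complete cross sections at a fixed distance and direction, and mill them finely. Rerun duplicates from your highest and lowest samples, since disagreement would point to poor mixing.

Finally, high values could include solution that crept along the bark, and thicker stems dilute the label more. Rinse the segments, leave out the wound, and compare excess ¹³C per internode using atom fraction and carbon mass.

For the next run, match leaf area, make the feeding cut under water, and give a small dose that is absorbed completely, followed by a water chase and a fixed harvest time. If the spread persists, analyze the leaves and remaining stem to see where the label went.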